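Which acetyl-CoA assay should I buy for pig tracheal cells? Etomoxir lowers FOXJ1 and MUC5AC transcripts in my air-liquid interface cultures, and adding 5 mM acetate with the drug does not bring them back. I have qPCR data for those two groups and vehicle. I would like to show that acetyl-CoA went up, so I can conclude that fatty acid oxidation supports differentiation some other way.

**Best answer:** Run your qPCR on cultures given only acetate before buying anything. Even pH-adjusted, 5 mM acetate or citrate can block airway differentiation, possibly through feedback on fatty acid oxidation. Your rescue could therefore fail while acetyl-CoA rises. If acetate lowers the markers, seek a harmless dose and retry.

Separately, omit etomoxir and inhibit SLC25A1 or ATP citrate lyase to restrict cytosolic acetyl-CoA. This can reduce ciliation, but labs disagree, so check in your pig cells. Accept a negative only after confirming depletion, for example by histone acetylation, and trying knockdown or BMS-303141.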